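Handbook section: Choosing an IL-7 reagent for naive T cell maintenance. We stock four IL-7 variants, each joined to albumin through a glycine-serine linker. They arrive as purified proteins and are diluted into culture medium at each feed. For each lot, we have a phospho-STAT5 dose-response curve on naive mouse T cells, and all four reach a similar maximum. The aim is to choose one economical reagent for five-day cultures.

1. Check how the cytokine reaches the cells. Potency rankings can reverse when cells constitutively express a cytokine tethered to its own receptor. These reagents are linked to albumin and supplied in solution, so ordinary ranking applies.
2. Choose the lowest molar EC50 at comparable cost, because that reagent needs the least protein to signal.
3. Feed at a concentration just reaching the plateau, since excess adds expense with little benefit.
4. Count viable cells on day five against an unfed control, to confirm that the feeding schedule is adequate.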